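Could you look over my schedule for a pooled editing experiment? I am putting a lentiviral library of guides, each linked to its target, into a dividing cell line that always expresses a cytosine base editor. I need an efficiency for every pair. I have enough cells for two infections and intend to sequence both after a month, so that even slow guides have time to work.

Aim for days 10–17 instead. Although edits are permanent, their share of the culture can shrink from about week three, and replicates can diverge. Cells with weak editor activity may be growing faster, which extra coverage cannot prevent.

Run both infections at about 800 cells per construct, and collect on days 3, 6, 10, 14, 17, 21 and 27. For guides with at least 100 reads in every compared sample, plot mean C-to-T editing at positions 4–8. Select consecutive days near the maximum where replicates and neighboring harvests correlate well. The suggested timing rests on one cell line, so follow your own curve, keeping later days only if editing and agreement hold.

For each guide and position, divide summed edited reads by summed total reads over those days, separately for each infection. Check correlation and mean squared differences before merging the infections. Finally, account for recombination by dividing by each guide's correctly paired fraction, measured by sequencing guides and targets together in an early sample.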